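Give cells a burden and time to divide, and any that unload it will pull ahead. Take yeast living poorly on two overlapping halves of an essential gene, carried on separate plasmids. After one night without selection, full-length protein can reappear. Recombination probably rebuilds the gene, and those cells spread, disguising the defect. Now try a scheduling problem.

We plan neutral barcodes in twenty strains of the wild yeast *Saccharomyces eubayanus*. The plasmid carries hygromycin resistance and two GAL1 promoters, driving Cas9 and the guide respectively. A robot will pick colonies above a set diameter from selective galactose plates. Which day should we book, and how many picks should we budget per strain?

Again we have repeated DNA, a growth cost, and an advantage for whatever escapes. The promoters correspond to the overlap, although here recombination would probably destroy a function, editing, while sparing resistance. An early booking could fill our plates with failures.

In *S. cerevisiae*, two GAL1 promoters tend to make large colonies poorly edited, so we pick small even for neutral edits. One promoter gives no such rule. In this relative it's only a suspicion, so first genotype twelve small and twelve large colonies from sparse plates. If small wins, book for when those become pickable, and cap the diameter. With edited fraction p, budget ln(0.05)/ln(1 − p) picks, rounded up. At 0.4, six give a 95% chance of at least one positive.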